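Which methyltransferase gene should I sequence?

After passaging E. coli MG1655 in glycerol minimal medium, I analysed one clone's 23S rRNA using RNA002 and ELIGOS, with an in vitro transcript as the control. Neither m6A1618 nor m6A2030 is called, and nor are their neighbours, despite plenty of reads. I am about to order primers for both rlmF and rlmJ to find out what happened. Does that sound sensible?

Start with rlmJ and its promoter. Although both sites carry m6A, this workflow normally detects A2030 in wild type and misses A1618. Your A2030 gap therefore suggests reduced RlmJ methylation, whereas the A1618 gap tells you nothing about RlmF. Reports from other labs are mixed, so run your ancestor the same way to check that A2030 shows up. Then see whether the clone's error rate there has dropped towards the transcript's, and confirm any drop with a site-specific assay such as SELECT. Leave A1618 as undetermined.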